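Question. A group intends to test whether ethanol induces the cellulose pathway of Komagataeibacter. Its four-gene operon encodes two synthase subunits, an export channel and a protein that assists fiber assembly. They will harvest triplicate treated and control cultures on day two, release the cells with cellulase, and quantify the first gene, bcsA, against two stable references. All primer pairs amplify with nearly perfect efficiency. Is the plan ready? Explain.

Model answer. Unequal amplification is the familiar objection to relative qPCR, but the stated efficiencies dispose of it.

What remains untested is the assumption that the first item in a linked series reveals what the rest are doing. RNA levels within an operon can diverge after a treatment, probably because polymerases enter or leave partway through, or because segments survive for different times. This isn't established for ethanol and cellulose, but nothing in the plan could detect it.

A rise in bcsA would be presented as induction of the pathway even if the export transcript fell. An unchanged bcsA would be presented as no induction even if the later genes rose, or responded on day three.

The plan is therefore ready only for a claim about bcsA on day two, because sharing an operon doesn't make that gene representative. The group should add an amplicon within each of the other three genes and harvest daily at a consistent hour, measuring growth and cellulose per cell in the same cultures. They should calculate separate fold changes with confidence intervals, and test whether the treatment effect depends on the gene. They may rely on bcsA alone once it has been shown to track the others in this strain under ethanol.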